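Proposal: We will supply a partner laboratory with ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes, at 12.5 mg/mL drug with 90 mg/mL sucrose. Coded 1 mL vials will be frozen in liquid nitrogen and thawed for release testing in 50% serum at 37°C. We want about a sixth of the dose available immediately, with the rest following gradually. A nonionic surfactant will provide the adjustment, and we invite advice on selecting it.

Review: The additive is being chosen for what it does in a liquid, but it must also pass through a change of state. Freezing can alter both the compatibility of ingredients and the physical form of a payload, so performance beforehand is a poor guide, even with a protectant present. A surfactant picked from room-temperature release curves could therefore leave your partner with clumped lipid, or with slower release than you promised.

The workable choices have to be known by testing. Polysorbate 80 agglomerates these liposomes on freezing despite sucrose, while polysorbate 20 and Brij 30 do not, and nobody knows why. Even those two mainly supply a burst of free drug. The remainder crystallizes inside the vesicles and leaves at roughly half the unfrozen rate, which happens to suit your aim.

Start with 0.1% polysorbate 20, which should give 15–20% free drug, and bracket it with 0.05% and 0.2%. Keep sucrose to lipid near 4:1 by weight, equilibrate for thirty minutes before freezing, and include unfrozen and surfactant-free frozen controls. Thaw at room temperature, vortex, and reject anything with deposits or increasing turbidity over thirty minutes. Select the concentration from free drug measured promptly after thawing, since most leakage occurs during freeze-thaw.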